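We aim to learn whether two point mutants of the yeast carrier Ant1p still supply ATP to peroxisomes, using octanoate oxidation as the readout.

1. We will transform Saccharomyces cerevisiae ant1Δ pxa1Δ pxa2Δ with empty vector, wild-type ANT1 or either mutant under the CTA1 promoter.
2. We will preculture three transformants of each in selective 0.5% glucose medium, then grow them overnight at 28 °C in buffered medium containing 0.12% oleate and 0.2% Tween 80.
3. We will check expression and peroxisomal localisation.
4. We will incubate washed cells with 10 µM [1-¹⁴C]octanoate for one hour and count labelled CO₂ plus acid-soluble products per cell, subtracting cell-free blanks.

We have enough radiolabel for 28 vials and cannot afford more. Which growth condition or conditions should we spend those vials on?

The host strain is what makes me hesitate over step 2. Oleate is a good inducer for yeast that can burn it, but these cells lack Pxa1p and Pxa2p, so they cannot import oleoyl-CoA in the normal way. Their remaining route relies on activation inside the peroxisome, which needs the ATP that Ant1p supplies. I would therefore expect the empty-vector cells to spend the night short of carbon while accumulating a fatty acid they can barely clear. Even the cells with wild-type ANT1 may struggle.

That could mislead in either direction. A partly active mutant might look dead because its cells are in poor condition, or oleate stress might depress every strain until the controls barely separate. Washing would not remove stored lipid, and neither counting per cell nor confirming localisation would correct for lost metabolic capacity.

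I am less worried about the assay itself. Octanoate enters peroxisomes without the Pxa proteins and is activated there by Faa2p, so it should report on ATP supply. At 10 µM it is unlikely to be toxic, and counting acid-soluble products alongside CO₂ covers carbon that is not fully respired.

A second medium would earn its vials only if oleate were likely to erase the difference between working and dead carriers. That would be a real risk for a transporter that handled acyl-CoA as well as ATP, because oleoyl-CoA made from the medium could occupy it. My constructs are all versions of Ant1p, which exchanges adenine nucleotides and normally works in cells induced with oleate, so I have no reason to expect that competition.

As for the condition of the cells, induction does not require them to burn the oleate, and one night in buffered medium is unlikely to disable cells that can store it as lipid. Each mutant will also be judged between empty vector and wild-type ANT1 given the same treatment. Strong induction of the CTA1 promoter and the oxidation enzymes should help separate those controls.

I would keep step 2 as written and use oleate alone. Twelve cultures assayed in duplicate take 24 vials, and the remaining four go to cell-free blanks.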